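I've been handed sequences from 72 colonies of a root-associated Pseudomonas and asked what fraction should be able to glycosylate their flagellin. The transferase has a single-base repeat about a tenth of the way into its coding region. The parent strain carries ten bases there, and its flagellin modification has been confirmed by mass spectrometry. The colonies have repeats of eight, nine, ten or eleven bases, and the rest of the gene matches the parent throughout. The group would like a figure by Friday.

My first thought is to score by reading frame. Is there anything here that would make that misleading? It can overcount when a repeat differs from the proven length by three bases, or six, and so on. The frame survives, but the enzyme gains or loses residues and might stop working. With a parent of ten, I would have to hold back a seven or a thirteen until someone had assayed it.

Subtracting ten from the lengths I actually have gives minus two, minus one, zero and plus one. The only in-frame colonies are therefore the tens, and they encode exactly the protein already shown to work. There is no altered in-frame enzyme to wonder about. The other three lengths shift the frame so early that the functional protein won't be spared.

The ordinary rule is right for this set. I'll mark ten as ON and eight, nine and eleven as OFF, divide the number of tens by 72, and send that single figure as the predicted active fraction.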